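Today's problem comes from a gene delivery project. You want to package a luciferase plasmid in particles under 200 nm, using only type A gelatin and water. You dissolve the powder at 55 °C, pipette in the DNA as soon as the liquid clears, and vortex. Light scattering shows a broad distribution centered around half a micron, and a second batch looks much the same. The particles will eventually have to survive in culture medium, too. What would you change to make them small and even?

The size of these particles depends strongly on the temperature at which gelatin first meets DNA. Mix at 55 °C and you should expect roughly double the diameter, and a much wider spread, than at body or room temperature. So dissolve hot, bring both solutions to 37 °C, and only then combine and vortex. Save further heating for the assembled particles, when four rounds of 30 minutes at 55 °C and 5 minutes at 0 °C stabilize them without a crosslinker. The evidence covers one gelatin, so compare mixing temperatures with yours.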